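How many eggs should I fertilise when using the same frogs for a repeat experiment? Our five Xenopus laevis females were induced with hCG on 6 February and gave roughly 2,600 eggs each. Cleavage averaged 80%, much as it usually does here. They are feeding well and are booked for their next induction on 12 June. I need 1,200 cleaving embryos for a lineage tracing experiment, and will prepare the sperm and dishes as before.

Use your ordinary calculation, which gives 1,200 / 0.80 = 1,500 eggs, plus whatever reserve you normally allow.

Reusing females calls for an adjustment when the second induction comes just seven days after the first. In that case they lay about as many eggs again, but the eggs may be less fertilisable. It is then prudent to plan on about two-thirds of the earlier cleavage proportion, although that decline is not firmly established.

Your dates are a little over four months apart, which is a full rest. These animals count as rested females again, so February's results, which agree with your colony's usual performance, are a reasonable guide to June. Discounting them would have you set up half as many dishes again for no particular reason.

Five females should supply far more eggs than you require. Spread the fertilisations across several of them and keep each clutch in its own dishes, since any frog can have a poor day. Check the first divisions promptly and inseminate extra eggs if a batch disappoints.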